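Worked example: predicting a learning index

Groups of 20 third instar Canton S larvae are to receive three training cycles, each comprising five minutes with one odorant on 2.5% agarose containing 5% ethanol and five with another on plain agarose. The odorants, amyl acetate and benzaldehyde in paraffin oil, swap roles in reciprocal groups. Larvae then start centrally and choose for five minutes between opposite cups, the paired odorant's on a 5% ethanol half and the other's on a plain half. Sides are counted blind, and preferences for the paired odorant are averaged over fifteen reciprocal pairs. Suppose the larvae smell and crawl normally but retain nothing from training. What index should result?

A larva that remembers nothing arrives at the centre of the test plate with only its innate preferences. It smells amyl acetate and benzaldehyde and may favour one, but that bias cancels when the odorants swap roles. Ethanol vapour might alter their attractiveness, although substantial masking of such strong odorants is unlikely, and masking alone would mainly weaken their influence.

The larva also smells and tastes the substrate. Crawling at very roughly half a millimetre to a millimetre per second, it has time to sample both halves, and Canton S larvae are ordinarily attracted to ethanol around 5%. It therefore tends to remain on the ethanol half. In both reciprocal groups, that half holds the paired odorant, so this preference survives averaging. Fifteen minutes of earlier ethanol exposure is unlikely to abolish it in larvae that still smell and move normally.

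If the ethanol bias is E and the odorant bias is B, the reciprocal preferences are approximately E + B and E − B. Their mean is E, which would be zero only if the larvae were indifferent to ethanol.

The index should therefore be positive despite the absence of memory, roughly the size of the innate ethanol preference with these odorants present, plausibly a few tenths on a scale from −1 to +1. To measure learning, the test should use a uniform substrate, either all plain or all ethanol, where no retention predicts zero. Untrained larvae on the split plate would reveal the present design's baseline.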